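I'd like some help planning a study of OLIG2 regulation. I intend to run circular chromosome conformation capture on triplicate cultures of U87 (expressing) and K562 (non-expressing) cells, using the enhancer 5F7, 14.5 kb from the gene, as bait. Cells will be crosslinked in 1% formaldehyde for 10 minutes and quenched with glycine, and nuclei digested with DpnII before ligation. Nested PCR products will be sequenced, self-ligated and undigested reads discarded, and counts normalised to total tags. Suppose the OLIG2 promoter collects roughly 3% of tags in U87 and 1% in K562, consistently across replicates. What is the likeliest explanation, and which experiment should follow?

The 14.5 kb separation stands out, because sequences this close to a bait ligate to it frequently even without a loop. A promoter signal of 1% could therefore be largely background from chromosomal proximity. For proximity to explain your result, though, it would have to differ between the lines, and the distance is the same in both. It supplies a shared baseline and does not account for a reproducible threefold rise in U87. DpnII cuts every few hundred bases, so dozens of fragments separate bait and promoter, giving ample resolution, and you are already discarding self-ligated and undigested products.

The likeliest explanation is that 5F7 contacts the OLIG2 promoter more often in the expressing cells, as expected of an enhancer engaging its target. Plotting the surrounding fragments from the same data, scaled to local cis reads, will show whether the gain is a focused promoter peak or extends across the locus.

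Contact leaves open whether the enhancer drives transcription, so the next experiment should perturb it. Delete 5F7 in U87 with two independent guide pairs, and measure OLIG2 RNA against non-targeting controls and a similarly sized neutral deletion nearby. Include OLIG1, which may share the enhancer. A fall in OLIG2 specific to the 5F7 deletion would show that this element supports its expression in these cells.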